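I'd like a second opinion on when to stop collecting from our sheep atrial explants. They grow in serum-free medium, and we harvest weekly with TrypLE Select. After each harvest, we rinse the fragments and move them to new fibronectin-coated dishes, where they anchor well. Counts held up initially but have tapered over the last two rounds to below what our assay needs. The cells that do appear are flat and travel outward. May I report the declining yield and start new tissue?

A hasty diagnosis of lost coating would have you treating a surface that is already fresh. That problem arises when serum-free explants remain in a dish exposed to TrypLE, which probably removes fibronectin, and it calls for recoating at 10 µg/mL after every harvest. Your fragments get a newly coated dish each round, and their cells spread normally. Go ahead and report viable cells per milligram of starting tissue for each round, describing the decline as the yield under your transfer procedure. Then retire these cultures and plate new tissue.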